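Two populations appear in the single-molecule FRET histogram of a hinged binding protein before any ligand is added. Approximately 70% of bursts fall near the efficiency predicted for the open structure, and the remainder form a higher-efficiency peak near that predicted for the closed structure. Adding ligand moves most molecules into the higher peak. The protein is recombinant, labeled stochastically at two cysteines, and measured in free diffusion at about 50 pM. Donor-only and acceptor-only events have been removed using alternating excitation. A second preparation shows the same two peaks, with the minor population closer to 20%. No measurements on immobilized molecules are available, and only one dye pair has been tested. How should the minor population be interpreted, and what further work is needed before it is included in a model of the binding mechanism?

The minor population is best treated as a closed-like state of unproven origin. My first suspect is ligand carried through purification, which is common in hinged binding proteins and would explain the variation between preparations. Tightly bound or buffer-borne ligand can matter even at 50 pM protein. Thorough washing does not rule this out, since a host ligand may release much more slowly than the one you add. Spontaneous closure is the next possibility, followed by a dye artifact, such as sticking in one of the two labeling orientations.

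The most informative first experiment is to unfold the protein in 6 M guanidine, wash or dialyze extensively, refold it in clean buffer, and confirm that it still binds. Loss of the peak implicates bound ligand or a misfolded species. If refolding fails, use a ligand-scavenging enzyme or a mutant with a weakened pocket, checking that it still closes at higher ligand concentrations. A mutation can also shift spontaneous closure, so that test is less decisive. Repeat measurements on three preparations will show whether 20% and 30% really differ.

If the peak persists, check lifetimes and anisotropies for each population, then test a second dye pair and labeling position. Burst variance analysis of the existing data can reveal millisecond exchange, although a negative result leaves slower exchange open and would call for immobilized molecules.

Include the state in the model once it survives these controls and demonstrably interconverts with the open form. Even then, its existence does not establish conformational selection. That requires kinetics across ligand concentrations, by stopped flow or single-molecule dwell times, showing which state binds.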